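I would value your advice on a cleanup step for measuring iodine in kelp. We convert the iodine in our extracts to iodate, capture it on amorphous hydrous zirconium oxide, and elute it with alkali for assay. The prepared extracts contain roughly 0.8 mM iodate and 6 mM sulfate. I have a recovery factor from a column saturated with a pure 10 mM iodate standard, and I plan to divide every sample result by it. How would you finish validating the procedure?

Your factor is likely to make the kelp look richer in iodine than it is. A concentrated pure standard leaves something like a tenth to a fifth of the bound iodate behind. At your extracts' iodate and sulfate levels, the oxide generally holds less and gives nearly all of it back, so you would be correcting for a loss that barely occurs. Adding back a constant amount per gram of oxide would distort the results even more. Sulfate may occupy the sites that would otherwise trap iodate, although its effect has not been separated from that of dilution.

I would validate the step in this order.

1. Replace the standard with pooled extract, keeping its usual iodate level, sulfate level and pH, and apply it to unused oxide. This is the essential change. A standard made up in chloride or nitrate is no substitute.
2. Measure successive portions of effluent until their concentration stays at that of the extract. Find the bound iodate per gram from q = Σ(C₀ − C)ΔV/m. Here C₀ is the extract concentration, C and ΔV are each portion's concentration and volume, and m is the mass of oxide. Portions richer than the extract count negatively, because sulfate has driven iodate back off.
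3. Rinse sparingly, collect a 0.1 M NaOH eluate until iodate stops appearing, and divide its iodate content by qm. Confirm an apparent loss by determining iodine on the packing.
4. Prepare for reuse with a water rinse followed by 0.1 M HCl, stopping when passage through the bed no longer changes the acid's pH.
5. Complete several rounds, keeping the first apart because new packing may release less.

For routine samples, stay well below the breakthrough volume, since sulfate cuts capacity, and check recovery at that smaller load with spiked extract. Trace-level samples need their own check, as this behavior is not established at such concentrations.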